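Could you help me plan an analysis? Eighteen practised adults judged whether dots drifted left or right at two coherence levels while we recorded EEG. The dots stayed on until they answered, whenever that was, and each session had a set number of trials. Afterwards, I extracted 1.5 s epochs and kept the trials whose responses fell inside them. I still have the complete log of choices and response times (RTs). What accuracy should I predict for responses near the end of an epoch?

The natural first move is to fit a fixed-bound diffusion model and truncate its predictions at 1.5 s, and that is the right move here.

It would be risky if participants had learned that their chance to answer ended at that time. Even an unpenalized limit can lead people to settle for less and less evidence, leaving few omissions and roughly chance accuracy at the deadline. But your dots waited for an answer. You imposed the cutoff afterwards, so it could not have influenced anyone's decisions.

I would proceed as follows.

1. Start with the complete behavioural log. For each participant and coherence, report the fraction of responses beyond 1.5 s as exclusions from the EEG analysis.
2. Fit each participant's choices and RTs, including the slow ones. Estimate a drift rate for each coherence, boundary separation, non-decision time and across-trial drift variability.
3. Simulate many trials from each fit and discard those slower than 1.5 s, just as you did with the real trials.
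4. Calculate predicted accuracy against RT and read off the value at the epoch's end. Report the group mean and confidence interval for each coherence.
5. Compare the predictions with observed RT quantiles for correct and error responses, and with the fraction excluded.

Expect accuracy to sag somewhat with RT, because trials with weak drift tend to finish later, and then to flatten above chance. Nothing about your epoch length should pull both coherences to 50%.

Evidence on how constant people keep their decision bounds is mixed across labs, so check the fit directly. You have responses on both sides of 1.5 s, which lets you compare the prediction with observed accuracy in a narrow band centred there. If they agree, report the truncated prediction.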